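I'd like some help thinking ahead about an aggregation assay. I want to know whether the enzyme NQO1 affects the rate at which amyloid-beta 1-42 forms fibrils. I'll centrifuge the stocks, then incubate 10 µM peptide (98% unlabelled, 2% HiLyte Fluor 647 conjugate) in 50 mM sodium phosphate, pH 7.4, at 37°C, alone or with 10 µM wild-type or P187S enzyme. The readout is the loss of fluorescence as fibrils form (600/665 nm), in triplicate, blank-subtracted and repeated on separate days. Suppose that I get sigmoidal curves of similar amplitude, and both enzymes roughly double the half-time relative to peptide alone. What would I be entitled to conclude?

I'll start with the dye, because the signal depends on its being quenched as labelled peptide packs into fibrils. Could NQO1 alter it directly? The enzyme is a reductase, but there is no NAD(P)H here to drive turnover, and its FAD absorbs far below 600 nm. It could bind the conjugate, but keeping labelled peptide out of otherwise normal fibrils should reduce the amplitude or add a slow tail. Similar amplitudes with shifted sigmoids fit delayed assembly much better, and the 2% label is common to every well.

Next I wonder about surfaces. At roughly 0.3 mg/mL, the enzyme can coat the well and the air–water interface, where the peptide may adsorb or nucleate. However, Aβ42 at 10 µM multiplies its fibrils largely through secondary nucleation on existing fibrils, so the half-time depends only weakly on the initial nucleation rate. Doubling it by that route alone would take a large suppression, roughly an order of magnitude or more. In a low-binding plate, I wouldn't expect that to be the main explanation, although an unrelated protein at equal mass concentration would show how generic the effect is.

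Then there is what accompanies the enzyme. Salt or glycerol from the stock can shift the kinetics, but small carryover into 50 mM phosphate is unlikely to double the half-time, and matching the buffer removes the issue. P187S also holds FAD poorly and is unstable at 37°C, so centrifuging it beforehand won't guarantee that it stays folded. That limits my comparison of the variants, but cannot explain away the wild-type result.

I would conclude that both wild-type and P187S NQO1 slow Aβ42 fibril formation in vitro, roughly doubling the half-time at equimolar concentration, without an evident change in final extent. The effect should not require catalysis, and the mutation makes no apparent difference at this dose. I would not yet claim a specific chaperone function, equal affinities, a particular inhibited step or protection in cells.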